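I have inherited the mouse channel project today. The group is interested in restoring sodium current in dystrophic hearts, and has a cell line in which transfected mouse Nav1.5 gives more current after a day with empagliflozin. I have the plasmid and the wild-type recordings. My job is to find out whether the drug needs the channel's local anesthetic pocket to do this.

First I must make the mouse equivalent of human Y1767A, using an alignment to get the numbering right. My reflex would be F1760A, but that residue owes its reputation to acute block. Slow enhancement can survive its loss, as it does with mexiletine, so I could wrongly rule out the pocket. Y1767A removes enhancement by both drugs. F1760A is less clear-cut with empagliflozin, and I will add it if time allows.

The proposed explanation is that the tyrosine faces the fenestration between domains I and IV in conformations plausibly adopted during trafficking. Larger drugs may touch both residues. If we move to other compounds, I will compare side-chain orientations across structures, check local model quality, and consider fenestrations and neutral drug forms.

I will divide every transfection, wild type included, into drug and vehicle dishes, incubate for 24 hours, and wash before patching. Our medium contains serum, so I need free concentration = total concentration × unbound fraction. I will use about 15 mM external sodium for voltage control, hold near −140 mV, and confirm that each construct is fully available.

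For each construct I will divide treated peak current density by vehicle density, then test the construct-by-treatment interaction, nesting cells within transfections. The gain may be only a few tens of percent, so I will size the experiment from pilot variance. I expect wild type above one and the tyrosine mutant near one.

Trafficking needs its own checks. I will ask whether membrane staining rises, whether brefeldin A prevents the gain, whether it survives four hours of cycloheximide, and whether mexiletine adds anything further.

I should stay with our responsive line, because healthy adult mouse myocytes may show no increase. The mutant evidence is thin, and I must establish it for this construct. Even a clean loss could reflect altered folding or gating, so I cannot call it proof of binding.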